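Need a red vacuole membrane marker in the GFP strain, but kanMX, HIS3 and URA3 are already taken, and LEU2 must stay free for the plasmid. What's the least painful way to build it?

Tag VPH1 at its own locus with mCherry, using natMX or hphMX. That takes one PCR and one transformation, and leaves LEU2 free.

Amplify a C-terminal tagging cassette with primers carrying 40 to 50 bases of homology on either side of the stop codon, omitting the stop and keeping the tag in frame. Transform by lithium acetate, recover in YPD for three to four hours, then plate on YPD with 100 µg/mL nourseothricin or 200 to 300 µg/mL hygromycin B. Expect colonies in two to three days. Screen about eight for red vacuolar rings and confirm a junction by PCR.

The catch is that MX cassettes share their TEF promoter and terminator, so the new one can replace kanMX or a HIS3MX cassette. Check that your clones retain every old marker and the GFP. Once integrated, the tag needs no drug selection.

If you only need a few experiments, skip construction and use FM4-64. Label with about 10 to 20 µM in YPD for 20 to 30 minutes, wash, and chase for an hour. It is less suitable for long movies or endocytosis mutants. Crossing is worthwhile if a neighbor already has Vph1-mCherry in the same background and opposite mating type, though recovering all your markers together will probably take longer than transforming.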